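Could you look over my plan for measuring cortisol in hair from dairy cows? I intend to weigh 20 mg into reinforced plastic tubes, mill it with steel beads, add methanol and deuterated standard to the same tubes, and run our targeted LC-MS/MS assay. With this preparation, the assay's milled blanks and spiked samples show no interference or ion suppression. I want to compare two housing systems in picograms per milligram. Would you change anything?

Keep the preparation as it is. Extracting in the milling tube does add contamination, and that matters in untargeted hair profiling, where blank filtering can remove real metabolites along with the background. For that work, you would transfer the dry powder to a clean tube and weigh it first. You are measuring one defined compound, however, and your milled blanks and spikes show that its signal is unaffected. A transfer would only cost you powder. Add methanol and standard to the milling tube, run your usual controls, and divide the cortisol amount by the hair mass you weighed in.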